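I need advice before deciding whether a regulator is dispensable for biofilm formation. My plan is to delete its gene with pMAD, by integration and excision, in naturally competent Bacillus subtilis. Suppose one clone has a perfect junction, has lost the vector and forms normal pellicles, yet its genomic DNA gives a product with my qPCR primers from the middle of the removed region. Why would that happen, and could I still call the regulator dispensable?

A clone made this way can retain the gene elsewhere in its genome despite a correct junction and vector loss. Why it does so is unknown, as is how often, and the evidence amounts to a passing observation in strain 1A700. Your band could also come from a local duplication, leftover parental cells, contaminating DNA or a paralog.

Check that both primers avoid sequence shared with paralogs. Then restreak the clone and repeat the PCR on fresh DNA, alongside parental DNA, a no-template control and a reaction for an unrelated locus. If the band goes away, suspect a mixture or contamination. If it stays, discard the clone and screen its siblings the same way, as this PCR is the simplest first test. If none comes up negative, sequence the product and then the genome for cross-priming, duplication or signs of selection to keep the gene.

An expressed copy could account for normal pellicles, so withhold the claim until you have repeated the assay in a clone shown to lack the gene.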